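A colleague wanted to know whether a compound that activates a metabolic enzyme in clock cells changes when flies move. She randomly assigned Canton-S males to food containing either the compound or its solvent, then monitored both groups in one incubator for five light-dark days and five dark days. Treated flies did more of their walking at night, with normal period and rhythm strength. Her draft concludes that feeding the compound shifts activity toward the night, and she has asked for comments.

Keep the solvent comparison and let the conclusion stand. Random assignment within one stock, with both groups recorded together, is a sound test of what feeding the compound does.

A day/night shift with an otherwise normal clock would deserve more suspicion if she had raised the enzyme's activity by overexpressing it with tim-Gal4. Unrelated proteins can produce that pattern too, and driver-only and UAS-only flies miss it because they make no driven protein. She would then have to show that her enzyme differed from proteins such as β-galactosidase and luciferase under the same driver. Her Canton-S flies carry no expression system, however, so those crosses would answer nothing about her treatment.

For the figure, she should divide each fly's day-minus-night difference in mean activity by the sum of the two means. She can compare groups with a two-sample test, treating light-dark and darkness separately. Plotting day and night activity as well will show which one moved. Her wording properly credits the compound, since feeding alone does not identify its target.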